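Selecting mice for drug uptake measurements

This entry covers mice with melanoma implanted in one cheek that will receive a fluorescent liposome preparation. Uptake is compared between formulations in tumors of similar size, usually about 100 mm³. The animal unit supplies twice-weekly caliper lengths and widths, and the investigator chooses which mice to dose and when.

1. Do not select or match mice from the caliper sheet. The jaws enclose muscle too, so a nearly tumor-free cheek can read 100 mm³, even on blinded repeats.
2. Acquire unenhanced cone-beam CT at 0.2 mm before assignment. Scanning five mice together keeps the pace close to that of calipers.
3. Use automated mirror registration to subtract the healthy cheek from the implanted one, because hand outlines vary when tumor resembles its surroundings. Review the overlays, since spread across the midline invalidates the subtraction.
4. Measure unimplanted mice blind by both methods, and repeat some scans after repositioning. Experience covers few tumor lines, so establish detection floors and repeatability locally.
5. Accept mice above the CT floor and randomize formulations within blocks of CT volume, so that groups are matched on tumor. Any growth ratio needs imaged values and a baseline well clear of rescan error.
6. When imaging is unavailable, randomize on a predetermined day after implantation. Omit fold-change and claims of size matching, because small readings support neither. This alternative has not been validated.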